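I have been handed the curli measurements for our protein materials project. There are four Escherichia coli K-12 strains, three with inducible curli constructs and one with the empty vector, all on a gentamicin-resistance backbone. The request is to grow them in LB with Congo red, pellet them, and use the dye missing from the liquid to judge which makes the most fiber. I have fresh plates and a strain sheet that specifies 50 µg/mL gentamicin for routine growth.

My instinct is to follow the strain sheet throughout, but what else could send dye into the pellet? Gentamicin can precipitate Congo red, probably by pairing with its negative charges, and I would record that as curli. I cannot count on subtracting it, because cells may change the amount precipitated and the fibers would have less soluble dye available.

So gentamicin goes in my overnights and stops there. I will pellet those, resuspend in plain LB, and start each strain at OD600 0.05 with inducer and 40 µg/mL dye. I also need dye-free cultures (B) and uninoculated dye medium (C), both without antibiotic.

After static incubation, I will disperse any pellicles, spin at 14,000 × g for five minutes, and read at 490 nm against LB. For a sample reading S, percent bound is 100 × [1 − (S − B)/C], normalized to biomass if growth differs.

Dropping selection risks plasmid loss, so I will compare endpoint colony counts with and without gentamicin. If many cells have lost resistance, I will shorten the incubation.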